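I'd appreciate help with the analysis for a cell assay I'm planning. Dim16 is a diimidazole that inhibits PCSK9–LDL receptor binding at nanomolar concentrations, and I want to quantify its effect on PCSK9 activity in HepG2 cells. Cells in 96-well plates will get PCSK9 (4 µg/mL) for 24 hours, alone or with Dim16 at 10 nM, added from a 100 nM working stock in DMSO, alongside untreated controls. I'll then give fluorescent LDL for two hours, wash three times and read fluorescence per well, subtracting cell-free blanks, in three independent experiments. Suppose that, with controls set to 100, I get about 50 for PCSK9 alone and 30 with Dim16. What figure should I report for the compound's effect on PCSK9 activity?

Taken literally, PCSK9 removes 50 points of uptake alone and 70 with Dim16, which would mean 140% activity. An inhibitor should raise uptake, so I need to ask what else enters those wells.

Dim16 itself could be toxic, but losing 40% of the signal that way at 10 nM seems unlikely. The solvent is a much larger problem. Going from a 100 nM stock in DMSO to 10 nM is a tenfold dilution, giving 10% DMSO for 24 hours, whereas HepG2 cells are usually kept at or below roughly 0.5%. That exposure will damage membranes, impair endocytosis and kill or loosen many cells, which three washes then remove. Fluorescence per well will fall whatever happens to PCSK9. Neither comparison group receives this solvent, and cell-free blanks cannot correct for it.

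I wouldn't report any figure for PCSK9 activity from these data, because the drop to 30 most likely reflects DMSO injury and could conceal real inhibition. I would use a 10 µM stock diluted 1:1,000, match 0.1% DMSO in every well, include Dim16 alone, and check viability and cell number. Then I would report percentage inhibition as 100 × (combination − PCSK9 alone)/(vehicle − PCSK9 alone), using uptake per cell.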